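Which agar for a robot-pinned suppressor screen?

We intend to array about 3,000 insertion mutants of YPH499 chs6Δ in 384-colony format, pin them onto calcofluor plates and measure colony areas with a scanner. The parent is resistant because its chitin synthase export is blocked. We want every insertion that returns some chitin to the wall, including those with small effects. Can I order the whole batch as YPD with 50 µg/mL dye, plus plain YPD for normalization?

Hold the order until you have tested synthetic complete (SC) medium too. In your strain, a partial suppressor can look fully resistant on YPD with 50 µg/mL calcofluor, and a scanner cannot recover a growth difference that the plate never produces. SC at the same dose can reveal it, although the reason isn't established.

1. Gather wild type, your parent and chs6Δ apl6Δ, a known weak suppressor. Add chs6Δ apl1Δ if you can. Limited evidence suggests that YPD with 100 µg/mL can inhibit it without any extra chitin, so raising the dose is not a safe shortcut.

2. Pour YPD, buffered YPD and buffered SC, each with 0, 50 and 100 µg/mL calcofluor. For buffered plates, include 100 mL of 0.7 M KH2PO4, pH 7.0, per final liter. This keeps the dye from precipitating in SC.

3. Pin the controls exactly as you will pin the library. Divide each colony area by that strain's area on the matching dye-free medium, and compare the ratio with the parent's. Expect only partial inhibition of the weak suppressor.

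4. Try the lowest dose that separates that suppressor from the parent. Keep YPD if it does so. If only SC works, screen on SC and retest any earlier negatives on it. Put the controls on every plate, and recheck hits on both media.

5. Measure chitin for important hits and wherever conditions disagree. Grow cells to saturation in YPD and extract 35–50 mg in 500 µL of 6% KOH at 95°C for 90 minutes. Wash the pellet, resuspend it in 100 µL of pH 6.0 McIlvaine's buffer, and digest with 8 µL of 7 mg/mL chitinase at 37°C for 18 hours. Read released N-acetylglucosamine by the dimethylaminobenzaldehyde reaction at 570 nm, normalize to wild type and compare with the parent. This gives the amount of chitin but not the synthase's location.

Order only the nine pilot conditions now, and let the weak suppressor decide the bulk order.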